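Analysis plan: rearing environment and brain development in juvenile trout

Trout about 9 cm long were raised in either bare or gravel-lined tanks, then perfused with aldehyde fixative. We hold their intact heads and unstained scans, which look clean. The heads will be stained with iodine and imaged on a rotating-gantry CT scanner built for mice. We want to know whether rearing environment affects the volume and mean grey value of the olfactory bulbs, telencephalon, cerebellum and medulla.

**Preparation.** Both lenses will be removed from every head before staining. Lenses take up enough iodine to harden the beam, and this scanner's tube emits a broad spectrum, just as a benchtop instrument's does. The resulting dark bands could falsely lower forebrain values. Clean unstained scans cannot predict this local error, and calibration cannot correct it.

With the head kept moist, we will make a small incision where cornea meets sclera, sever the suspensory ligament and accommodatory muscle, and lift the lens out without traction. The eye cups will remain, protecting the optic nerves and brain.

**Staining.** Braincases will stay closed, because stain enters through the skin, nostrils, mouth and neck. Each head will be stirred at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v), renewed daily, provisionally for four days.

**Timing.** Spare heads will determine the final duration.

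1. We will scan them, along with air and water, at every renewal using fixed settings.
2. We will convert grey values g with HU = 1000 × (g − g_water)/(g_water − g_air).
3. We will register each scan to its baseline and inspect the orbits for streaks. This check matters because evidence for the artefact is preliminary and its size is unmeasured.
4. We will profile all four regions, avoiding ventricles, and record edge steepness, mean brain-to-cavity difference and within-brain interquartile range.
5. We will stop when the slowest region has sharp edges, high contrast and a range past its peak. Central dips will prompt a check for understaining, allowing for myelination.

**Reporting.** Regional shrinkage will be calculated as 100 × (initial width − final width)/initial width. Anterior regions may overstain before posterior ones finish, so we will not attribute grey-value differences to tissue composition alone.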